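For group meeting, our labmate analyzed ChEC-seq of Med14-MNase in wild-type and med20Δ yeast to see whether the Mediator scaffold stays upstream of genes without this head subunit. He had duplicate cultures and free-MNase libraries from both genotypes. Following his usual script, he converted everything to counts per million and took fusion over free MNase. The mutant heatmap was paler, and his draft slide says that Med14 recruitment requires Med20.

Rescore each promoter against its own gene end in the same library if the enzyme levels or controls differ between strains. A western of both constructs and an overlay of the scaled free-MNase tracks will tell him. Losing Med20 could raise expression of the free enzyme or help it cut, and counts per million will not reliably remove that effect. A larger denominator would fade the heatmap even with Med14 still in place.

He should take U as the strand-aware 500 bp upstream of the transcription start and T as the 500 bp centered on the transcription end site. That site is nucleosome-depleted, should be free of Mediator, and saw the same enzyme dose. After averaging scaled duplicates that agree, he should calculate log2(U/T) and compare genotypes over predefined gene sets with a Wilcoxon rank-sum test.

Free MNase belongs in a separate panel, scored identically and never divided out. The slide becomes credible if the fusion's score falls while the control stays low and level. Reduced fusion abundance would still cloud the result, and selectively altered gene-end accessibility would invalidate it. The ratio has had little testing, so he should check the conclusion by ChIP.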